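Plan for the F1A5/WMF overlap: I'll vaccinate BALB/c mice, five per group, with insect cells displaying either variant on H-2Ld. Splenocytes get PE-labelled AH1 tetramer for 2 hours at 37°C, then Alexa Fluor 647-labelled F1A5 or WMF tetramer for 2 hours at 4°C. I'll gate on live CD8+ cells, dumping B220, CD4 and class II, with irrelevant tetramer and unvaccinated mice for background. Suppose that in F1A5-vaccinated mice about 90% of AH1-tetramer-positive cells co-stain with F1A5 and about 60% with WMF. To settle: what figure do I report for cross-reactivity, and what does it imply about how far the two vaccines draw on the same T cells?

Tetramers stain a cell when its TCRs hold several peptide–MHC complexes well enough to survive washing. With two colours, each cell is scored for both ligands, and the denominator here is the AH1-binding CD8 population. The F1A5 co-stain is the internal positive control. At 90%, it shows that the first incubation at 37°C leaves enough accessible TCR for a second tetramer to bind.

Activation can require less affinity than staining, so could some WMF-negative cells still respond to WMF? Some might, but consider how much that could change. The gated cells already stain with native AH1, so they have adequate TCR and CD8 for tetramer detection. Any missed WMF responders would also add to an overlap that is already a majority. They cannot turn substantial sharing into little sharing, and they do not alter a figure reported as tetramer binding. No extra assay is needed for that claim.

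Figure to report: about 60% of AH1-tetramer-positive CD8 cells from F1A5-vaccinated mice also bind WMF tetramer, against about 90% for the immunising variant. Calculate this for each mouse, with gates set from the irrelevant tetramer and unvaccinated controls, and give the mean and spread for the five animals. WMF staining is about two-thirds of the F1A5 value, but the measured 60% should be the headline number. The two percentages also mean that at least half of the AH1-binding cells bind both variants.

Implication: most of the AH1-specific cells raised by F1A5 also recognise WMF, so the two vaccines have a substantially overlapping pool of T cells to draw on. The remaining 40% or so show no detectable WMF binding, consistent with some difference in fine specificity. Report the WMF-vaccinated group in the same way to give the overlap in the other direction.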